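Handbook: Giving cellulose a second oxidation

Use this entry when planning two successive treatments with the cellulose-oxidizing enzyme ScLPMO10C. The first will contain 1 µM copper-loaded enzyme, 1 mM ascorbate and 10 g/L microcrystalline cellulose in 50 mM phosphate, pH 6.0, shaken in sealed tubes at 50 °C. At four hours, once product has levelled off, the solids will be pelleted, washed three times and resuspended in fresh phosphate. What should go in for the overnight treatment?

Add both enzyme and ascorbate, as for any new reaction.

1. Note which liquid the cellulose is in. When ScLPMO10C first stalls under these conditions and stays in its original liquid, it lacks working enzyme while usable reducing power remains. There, enzyme alone restarts production, and including more ascorbate lowers the yield. Here, the three washes take that reducing power away, so the reason for withholding ascorbate is gone.
2. Adjust the suspension to about 10 g/L in 50 mM phosphate, pH 6.0, allowing for the additions. Disperse the pellet fully so that the enzyme can reach the cellulose surface.
3. Add copper-loaded ScLPMO10C to 1 µM, because the second treatment needs its own supply of active catalyst.
4. Add ascorbate to 1 mM. The enzyme's copper must be reduced before it can cut cellulose, and fresh phosphate cannot do that job.
5. Seal the tubes to limit evaporation, and shake them overnight at 50 °C as planned.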